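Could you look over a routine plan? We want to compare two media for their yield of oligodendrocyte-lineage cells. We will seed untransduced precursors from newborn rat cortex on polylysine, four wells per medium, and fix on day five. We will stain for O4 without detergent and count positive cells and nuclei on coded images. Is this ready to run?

People often worry that O4's lipid antigen will be extracted, but your detergent-free staining takes care of that.

You are letting one antibody decide identity, which goes wrong when a culture contains populations that its validation never covered. That happens in adipose stromal cells given Sox10. They multiply and gain O4 without fully converting, which flatters incomplete cocktails. Those cultures must be scored by shape and myelin-associated glycoprotein, after at least three to four weeks.

Your cells, though, come from newborn brain and have no forced transcription factor. This is the classic setting for O4, where it marks late oligodendrocyte precursors and their descendants. Positive cells are what you take them to be.

Go ahead as written. Fix on day five, use one threshold for both media, and compare O4-positive cells per well and as a percentage of nuclei.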